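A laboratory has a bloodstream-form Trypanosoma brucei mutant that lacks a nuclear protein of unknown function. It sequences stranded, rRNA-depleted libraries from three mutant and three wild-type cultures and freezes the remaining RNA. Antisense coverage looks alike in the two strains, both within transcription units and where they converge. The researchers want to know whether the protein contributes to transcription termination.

**Question 1. Does the matching coverage rule out a defect?**

No. Depleted libraries reveal the unit-wide antisense increase, up to about twofold, that follows loss of histone variant H4v. They hardly respond to loss of base J, whose peaks near termination sites appear in poly(A) libraries.

The likely reason is that depletion retains some 10–100 times more wild-type antisense. When a fraction f of the local signal rises k-fold, the total changes by 1 + f(k − 1). If 1% rises sixfold, you see just 1.05-fold, however deeply you sequence. Switching entirely to poly(A) would instead risk missing an H4v-like defect.

**Question 2. What should the researchers do next?**

They should obtain both library types from the same samples. Here that means making stranded oligo(dT) libraries from all six frozen RNAs to accompany the random-primed, depleted set. Ideally, they would add a J-null control for selection and an H4v knockout control for depletion.

Next, they should tally each strand chromosome-wide in 5 kb windows at 1 kb intervals, enlarging windows if counts are low. Unit direction defines antisense, so head-to-tail readthrough counts as sense. After converting to reads per million mapped reads, they should calculate mutant/wild-type ratios within each preparation. Using total antisense or unit interiors as the denominator would remove a uniform increase.

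Finally, they should plot ratios against unit boundaries, score terminal peaks apart from whole-unit shifts, and verify that sense coverage is stable. Comparing wild-type antisense between preparations gives their own background estimate, which matters because the expected magnitudes are only loosely established.

**Question 3. What could they conclude if peaks appeared only in the new libraries?**

They could report increased poly(A)-selected antisense near termination sites, with no detectable change in depleted RNA. Readthrough is one explanation, but steady-state RNA also reflects processing and stability. Distinguishing these requires measuring nascent transcripts.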